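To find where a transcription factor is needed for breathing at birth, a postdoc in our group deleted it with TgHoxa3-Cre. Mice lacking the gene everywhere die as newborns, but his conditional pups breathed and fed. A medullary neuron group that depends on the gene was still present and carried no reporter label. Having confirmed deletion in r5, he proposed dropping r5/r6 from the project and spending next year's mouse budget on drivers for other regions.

My review asked him to repeat the deletion with MafB-Cre before redirecting the money. That line acts throughout r5 and r6, whereas his stops partway through r6. Neurons from caudal r6 would have kept a working gene and could be sustaining the pups. The choice of driver can therefore decide whether a mutant lives or dies, however complete the deletion is in r5.

He should first put both drivers and Egr2-Cre on one reporter in separate crosses. In E11.5 embryos, the back edge of the Egr2-Cre r5 stripe shows where r6 begins, letting him verify how far each line continues. This matters because the coverage difference has not been widely replicated.

Next he should calculate, per animal, the fraction of the group's marker-positive neurons carrying reporter, and compare neuron numbers and newborn breathing between the mutants. Labeling and loss with MafB-Cre alone would point to caudal r6, provided Cre is not switching on late in those neurons. If they stay unlabeled and intact under verified coverage, seeking their origin elsewhere is justified.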